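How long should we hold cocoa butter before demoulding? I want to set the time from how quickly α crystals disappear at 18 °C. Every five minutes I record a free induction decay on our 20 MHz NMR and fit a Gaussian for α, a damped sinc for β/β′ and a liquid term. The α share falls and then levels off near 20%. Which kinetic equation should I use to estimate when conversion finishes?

Check that plateau first. One sinc describes β/β′ imperfectly, so the Gaussian can assign a fifth of the signal to absent α.

Record 100 µs of FID followed by CPMG echoes. Fit only non-negative amplitudes over these distributions:

- For α, use Gaussians, exp[−½(t/T)²], with T confined to 11–13 µs.
- For β/β′, pool Gaussian-damped sincs (0.145–0.190 rad/µs, damping fixed near 0.063 µs⁻¹) with 17–45 µs exponentials.
- Use exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Base your kinetics on α's share of the summed amplitudes. It is semi-quantitative, so confirm the endpoint by diffraction.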